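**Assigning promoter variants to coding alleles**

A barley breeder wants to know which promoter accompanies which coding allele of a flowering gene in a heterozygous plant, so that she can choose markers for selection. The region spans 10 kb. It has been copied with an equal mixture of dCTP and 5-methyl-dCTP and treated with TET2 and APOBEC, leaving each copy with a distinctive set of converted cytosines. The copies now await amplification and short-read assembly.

Marker choice requires complete haplotypes, and these require full-length PCR product. Standard nucleotides may yield almost none from such long converted DNA. The amplification should therefore contain 5-methyl-dCTP, just as the initial copying did. Methylcytosine pairs with guanine and leaves the identifying marks intact.

A reasonable starting mixture has 100 µM each of dCTP and 5-methyl-dCTP, with 200 µM of each remaining nucleotide. Use a long-range polymerase that accepts both template uracil and the methylated nucleotide, extending at 65–68 °C for 10–15 minutes. Because support for the additive is narrow and the best ratio is unknown, run a standard reaction beside it. Inspect both on a gel between 15 and 30 cycles, and take the earliest adequate product.

Sequence to at least 100-fold depth per template, assemble by pattern, and recover the original bases from an unconverted aliquot. After removing chimeras, combine ten or more templates for each haplotype. The breeder can then read off each promoter with its coding allele and select variants that distinguish the two.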